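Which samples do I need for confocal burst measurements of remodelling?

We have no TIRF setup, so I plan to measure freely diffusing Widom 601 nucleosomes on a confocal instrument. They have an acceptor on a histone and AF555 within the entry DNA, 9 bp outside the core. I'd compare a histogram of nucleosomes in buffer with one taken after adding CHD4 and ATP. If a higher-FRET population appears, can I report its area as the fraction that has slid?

Those two samples aren't enough, because you would be adding binding and hydrolysis at once. When CHD4 binds this kind of nucleosome without ATP, FRET goes up by about half as much as it does with ATP. Most rises then reset, at a similar frequency in both cases. A burst is a brief snapshot, so a high value could come from a particle that is merely bound. In addition, AF555 at that site makes sliding less complete, so labelled particles can understate what unlabelled ones do.

Here is how I would set it up.

1. Keep your buffer sample, and add one with CHD4 alone and one with CHD4 plus AMP-PNP, a non-hydrolysable ATP analogue. Match their concentrations and timing to the ATP sample.

2. Overlay the histograms. Only the upward shift beyond both new controls counts as an effect of hydrolysis. A narrow peak in buffer says nothing about that boundary.

3. Check the label yourself, since not every lab gets the same result. Carry out parallel sliding reactions on nucleosomes that differ only in the entry dye, and resolve them in neighbouring lanes of a native gel. Use the same stain to see both. Consistently less sliding in the labelled lane indicates interference. Equal sliding clears the dye, but you still need step 1.

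4. For a FRET readout of productive sliding, move the dye to an exit end with no linker DNA. CHD4 binding leaves that signal where it was, and sliding brings it down. The end must be flush with the core, because a dye on the tip of a 9 bp linker still rises and resets on binding. This design sees only departing DNA, so questions about entry still need entry measurements.

Since you want the fraction that has slid, build the exit-labelled version and quantify its low-FRET population.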